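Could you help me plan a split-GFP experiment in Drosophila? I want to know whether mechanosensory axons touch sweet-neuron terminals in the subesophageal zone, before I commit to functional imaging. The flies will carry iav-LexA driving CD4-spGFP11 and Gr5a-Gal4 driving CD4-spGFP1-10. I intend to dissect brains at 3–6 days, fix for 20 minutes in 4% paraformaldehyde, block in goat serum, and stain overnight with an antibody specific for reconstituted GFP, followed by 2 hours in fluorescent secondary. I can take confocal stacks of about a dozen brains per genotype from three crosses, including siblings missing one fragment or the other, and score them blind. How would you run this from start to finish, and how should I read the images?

Shared driver expression could assemble GFP within one cell, but iav marks chordotonal mechanosensory neurons and Gr5a marks sweet taste neurons. These are distinct classes, so overlap is unlikely to explain a signal.

Run it as planned. Raise the crosses at 25 °C, stain all genotypes together, and wash and permeabilise in PBS with 0.3% Triton. Image the whole subesophageal zone at identical settings, set your threshold from the single-fragment siblings, and score each brain blind.

Absent signal would not exclude sparse contacts. Reproducible puncta in the sweet projection area across all three crosses, absent from both controls, mean the membranes touch, though not necessarily at synapses. That justifies functional imaging.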